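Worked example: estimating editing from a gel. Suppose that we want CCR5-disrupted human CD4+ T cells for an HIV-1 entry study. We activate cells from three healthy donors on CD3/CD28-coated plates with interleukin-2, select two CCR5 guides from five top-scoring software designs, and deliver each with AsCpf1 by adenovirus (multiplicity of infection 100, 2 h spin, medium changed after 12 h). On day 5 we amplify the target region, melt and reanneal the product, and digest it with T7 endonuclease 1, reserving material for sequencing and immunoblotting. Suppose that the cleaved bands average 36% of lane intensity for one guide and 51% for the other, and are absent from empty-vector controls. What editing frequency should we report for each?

T7 endonuclease 1 cuts mismatched DNA duplexes. After melting, strands pair at random, so an edited strand usually meets a wild-type strand or one carrying a different indel, and either pairing can be cut. If a fraction p of alleles is edited and the indels are diverse, essentially only duplexes with two wild-type strands stay intact. The uncut fraction is therefore (1 − p)², giving p = 1 − √(1 − f), where f is the cleaved fraction.

Could cutting at similar sequences elsewhere in the genome distort this estimate? Those mutations would have to lie within the amplified DNA to contribute to the bands, and we amplify only the CCR5 target, so they do not enter the calculation. The uncut controls also show that natural polymorphisms and PCR errors add no visible background.

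For the first guide, p = 1 − √0.64 = 0.20, and for the second, p = 1 − √0.49 = 0.30. We report approximately 20% and 30% of CCR5 alleles edited, as estimated by T7 endonuclease 1 digestion.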